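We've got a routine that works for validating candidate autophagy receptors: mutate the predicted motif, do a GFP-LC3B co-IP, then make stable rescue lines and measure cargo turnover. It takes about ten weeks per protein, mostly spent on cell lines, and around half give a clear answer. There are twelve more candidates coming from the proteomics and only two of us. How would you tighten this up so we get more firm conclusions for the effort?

I would test whether each candidate behaves like a receptor before mutating anything, then validate mutants against all six ATG8s and do rescues in pools for only the best three or four. First, spend an afternoon on why the earlier half were unclear. Weak knockout phenotypes call for harder triage, variable expression for better rescue lines, and noisy turnover for a better assay. Mutants that lost LC3B binding but still rescued call for wider binding tests.

- Screen all twelve together for lysosomal turnover. Blot the endogenous proteins under your inducing condition, with and without 100 nM bafilomycin A1 for four to six hours, in wild-type and FIP200 knockout cells. Most receptors are degraded with their cargo.
- Build one reporter line per cargo, using mKeima or mCherry-GFP in CRISPRi cells. Knock down each candidate with two or three guides and read turnover by flow cytometry, alongside non-targeting and FIP200 guides. Without a phenotype, there is nothing to rescue.
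- Test binding to all six ATG8s before making lines. An LC3B co-IP alone can miss receptors with other preferences, and a double-alanine mutant can lose LC3B yet bind others and still rescue. Use AlphaFold to prioritise motifs, and alongside each point mutant, delete about ten residues covering the core and its C-terminal flank, avoiding folded domains and localisation signals. Double alanines often suffice, so prefer them if all binding is lost. Otherwise, add the deletion to the rescue, provided it loses binding throughout and keeps normal stability and localisation.
- Rescue with lentiviral pools carrying wild type, mutant or empty vector. Infect at an MOI of about 0.3, select, and check that expression is matched and near endogenous. This takes two to three weeks, and promoter-targeted guides usually leave your cDNA alone.

Agree on the criteria beforehand, for example that two guides must reduce turnover in three independent runs. Then split the work by technique, with one of you on cells and flow and the other on cloning and binding. I would budget roughly four months for the set, including reporter setup.

The main thing this approach misses is redundancy. If a candidate binds ATG8s and is degraded by autophagy but has no phenotype, retest it with the known receptors for that cargo depleted. Keep clonal knockouts for strong candidates where knockdown is incomplete, and motif knock-ins for the one or two you intend to publish.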